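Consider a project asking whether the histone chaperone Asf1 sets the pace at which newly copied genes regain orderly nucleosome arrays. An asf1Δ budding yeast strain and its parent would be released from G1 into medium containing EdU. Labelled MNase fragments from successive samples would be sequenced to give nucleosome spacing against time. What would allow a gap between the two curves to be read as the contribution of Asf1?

A fragment enters these data only because a living cell built EdU into it. The observed gap therefore has two sources:

Observed gap = effect of losing Asf1 + (effect of label on mutant − effect of label on parent).

Identical labelling removes the bracket only if the strains respond alike. In another assembly mutant, cac1Δ, EdU that wild type tolerates may switch on the checkpoint and severely disturb S phase. That evidence is qualitative, and the problem is not established for asf1Δ, so the first task is to examine each term in the bracket.

1. Release parent and mutant with and without the intended EdU dose. Track DNA content by flow cytometry and, where possible, Rad53 phosphorylation by blotting.
2. Judge each strain against itself. A mutant delay that is equally large without label directs you to the strain or its synchronization.
3. Keep EdU if it disturbs neither strain. Otherwise, cut the exposure and test again, or label both by density as follows.

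Replication pairs each old strand with a new one, so heavy DNA copied in light medium becomes separable without any analogue.

4. Grow the cells at 30°C with ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate.
5. Hold them in alpha factor for 90 minutes in heavy medium and 60 minutes in light, then release into light medium at 23°C.
6. Fix timed samples with formaldehyde, digest with MNase and purify the DNA.
7. Spin in CsCl, at 1.4 g per gram of buffer, for 50 hours at 65,000 rpm, 18 hours at 50,000 and 3.5 hours at 28,000.
8. Sequence replicated heavy-light and unreplicated heavy-heavy DNA from the same digest, compare them, and confirm spacing from dinucleosome lengths.

Density labelling gives roughly a third of the enrichment and misses the youngest chromatin. Use EdU if an exposure passes in both strains, and accept those costs for both if none does.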